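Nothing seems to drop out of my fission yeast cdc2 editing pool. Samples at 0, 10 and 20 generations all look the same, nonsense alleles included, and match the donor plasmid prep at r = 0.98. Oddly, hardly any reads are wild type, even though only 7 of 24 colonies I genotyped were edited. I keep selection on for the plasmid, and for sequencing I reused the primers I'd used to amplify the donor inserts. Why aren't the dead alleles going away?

You're almost certainly sequencing the donor plasmid. Your primers amplify its inserts, and selection maintains it whether or not cdc2 gets edited. That explains both the match to the prep and the missing wild type, when about 70% of your colonies are unedited.

Re-amplify your existing genomic DNA with at least one primer in chromosomal sequence outside the donor homology arms, checking that plasmid alone gives no product. If the amplicon is too long, gel-purify it and run a short nested PCR.

Expect mostly wild-type reads, so sequence three to four times deeper, and compare nonsense with synonymous alleles over time. Nonsense alleles may already be scarce at generation 0. If they persist at the locus, check for diploids, and drop plasmid selection after editing to limit fresh edits.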